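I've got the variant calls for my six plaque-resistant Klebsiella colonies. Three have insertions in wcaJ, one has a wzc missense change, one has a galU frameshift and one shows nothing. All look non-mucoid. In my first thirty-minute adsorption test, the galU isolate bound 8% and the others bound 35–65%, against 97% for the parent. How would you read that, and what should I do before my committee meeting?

Capsule is very likely the main receptor, since wcaJ, wzc and galU all affect its production. The residual binding could reflect leftover capsular polymer, which even non-mucoid wcaJ mutants may retain, though the evidence is mixed, so check yours. It could also involve LPS. GalU supplies UDP-glucose for both, so the 8% can't separate them. After one assay, I wouldn't rank the isolates within 35–65%.

Before the meeting, I'd work in this order:

1. Repeat adsorption with three independent cultures at matched density, sampling at 0, 2, 5, 10, 30 and 60 minutes against a cell-free blank. Late samples catch slow binding, but stop the parent before progeny release.

2. Inspect the sixth isolate's capsule locus for coverage gaps and clipped reads, or assemble it. Standard variant callers often miss insertion sequences and large deletions. Check whether the wcaJ insertions are identical too, as those colonies could be siblings.

3. Measure capsule by uronic acid assay or India ink, particularly in the wzc mutant. Both can miss traces, so also run polysaccharide from equal cell numbers of each strain on 12% SDS-PAGE and stain with alcian blue. Large polymer only in the binders favours leftover capsule, pending confirmation with antiserum or a specific depolymerase. Binding without it favours another receptor.

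4. If time allows, compare parent, wcaJ and galU LPS on a silver-stained gel.

Present capsule dependence as well supported and the residual binding as unresolved, with complementation as the next test. If that binding disappears on repeating, even at an hour, capsule loss alone explains your results.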